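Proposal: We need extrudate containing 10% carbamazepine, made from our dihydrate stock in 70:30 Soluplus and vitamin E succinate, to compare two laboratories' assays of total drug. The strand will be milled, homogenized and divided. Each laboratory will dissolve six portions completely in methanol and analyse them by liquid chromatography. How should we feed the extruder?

Review: This drug changes form at temperatures where its carrier is still stiff, and a passing state is easily lost when nothing is ready to hold it. In a heated preblend, the dihydrate probably becomes disordered, then recrystallizes before the polymer can take it up. That is why an amorphous product calls for feeding it into a cooled melt just before kneading.

For that loss to mislead you, however, the measurement must distinguish crystalline from amorphous drug. Yours begins with complete dissolution, after which both are the same molecules in methanol. Crystals may well remain in the strand, but both laboratories receive the same homogenized powder. Make an ordinary, well-mixed preblend, feed it at the main throat, and extrude through zones rising to about 140 °C.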